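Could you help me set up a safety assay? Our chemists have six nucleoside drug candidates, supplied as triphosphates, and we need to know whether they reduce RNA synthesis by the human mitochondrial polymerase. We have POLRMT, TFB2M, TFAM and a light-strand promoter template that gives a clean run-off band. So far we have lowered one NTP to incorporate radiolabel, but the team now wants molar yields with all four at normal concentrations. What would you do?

Move the label onto a primer, and choose that primer carefully.

Order the RNA trimer matching +1 to +3 and label its 5′ phosphate. Although it is a homopolymer, POLRMT extends it cleanly into run-off RNA. A dinucleotide slips or forms a dead-end trimer, and you could mistake those short products for drug-induced termination. Shifting the trimer to +2 to +4, so that it ends on a different base, gives poor priming.

Validate it without drug. You want no ladder with the repeated nucleotide alone, efficient single-base extension with the +4 nucleotide alone, and correctly sized run-off with all four NTPs.

Start with 100 nM template and 1 µM each of POLRMT and TFB2M. Titrate TFAM around 300 nM, and raise the primer until yield plateaus and primer remains in excess. Run each compound series beside a vehicle control, stopping in the linear phase, usually at 5–15 minutes.

Keep free primer on the denaturing gel. Multiply total primer concentration by run-off counts over total lane counts, then compare this yield of primed RNA with the control.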